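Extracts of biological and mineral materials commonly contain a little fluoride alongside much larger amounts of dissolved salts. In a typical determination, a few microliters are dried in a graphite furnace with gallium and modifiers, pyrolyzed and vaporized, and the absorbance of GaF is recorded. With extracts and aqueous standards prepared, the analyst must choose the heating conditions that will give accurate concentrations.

The vaporization temperature governs selectivity as well as sensitivity. GaF already forms well at 1200–1300 °C, and heating further to break down refractory salts makes accuracy worse. By 1600 °C, previously harmless calcium can depress results by around 20%, probably through CaF formation, while overlapping absorption from phosphate increasingly inflates them. Aqueous calibration corrects neither error. Therefore, plot signal against temperature between 1000 and 1600 °C for both standard and extract, and select a setting just beyond the peak, typically 1300 °C. Because the error sizes are only roughly known, verify recovery with the expected interferents present and absent.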